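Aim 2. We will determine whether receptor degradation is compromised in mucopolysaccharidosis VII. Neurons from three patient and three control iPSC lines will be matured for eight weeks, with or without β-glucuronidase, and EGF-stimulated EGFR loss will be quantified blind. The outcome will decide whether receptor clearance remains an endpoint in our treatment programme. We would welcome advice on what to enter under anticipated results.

Review. This aim lets one example decide the fate of a whole category. That works if all members depend on the same steps. Where they enter and are sorted differently, the chosen example may escape a lesion that stops the rest, and so reveal neither injury nor recovery.

Your example is EGFR, and I would anticipate similar loss in every group. You would then abandon an endpoint that may respond well to therapy. MPS VII neurons can degrade EGFR normally but fail to degrade the coxsackievirus and adenovirus receptor (CAR) unless given enzyme. Its raft-dependent entry is a candidate explanation, and the pattern is not yet established across patients.

I recommend adding CAR and predicting, tentatively, a cargo-selective defect reversed by treatment. Retain the differentiated cultures, as progenitors lack this phenotype. Specify canine adenovirus type 2 fiber knob protein at 200 ng/mL for 15 minutes at 4°C, followed by a ligand-free chase at 37°C for 0, 0.5 and 2 hours, optimised in control neurons. Make the decision about the endpoint only after analysing each receptor separately.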